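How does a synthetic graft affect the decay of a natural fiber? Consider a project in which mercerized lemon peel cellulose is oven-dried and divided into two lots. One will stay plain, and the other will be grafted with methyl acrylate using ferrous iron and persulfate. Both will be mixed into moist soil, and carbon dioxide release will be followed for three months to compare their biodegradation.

Most people would tip the dry powder into the reaction and, if little grafted, try nitrogen or less iron. Yet dried citrus cellulose used this way gains around 2% in mass, so the soil would receive two almost identical materials. A day of stirring in water beforehand lifts the gain past 80%.

Stir 0.5 g slowly in 100 mL of water for 24 h at room temperature. Heat the suspension to 40 °C and add equimolar ferrous ammonium sulfate and potassium persulfate, taking a few millimolar each as a trial dose. After 10–15 min, slowly add distilled methyl acrylate to 0.24 mol/L, then hold at 55 °C for 120 min under a condenser. Air can stay in this flask, since removing it gives no more graft, and using half the iron gives less. Wash with water, Soxhlet-extract with acetone for 72 h, dry and weigh.

Give the plain lot the same soak, extraction and drying so that handling does not confound the comparison. Start the soil incubation once the extracted mass confirms a substantial graft.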